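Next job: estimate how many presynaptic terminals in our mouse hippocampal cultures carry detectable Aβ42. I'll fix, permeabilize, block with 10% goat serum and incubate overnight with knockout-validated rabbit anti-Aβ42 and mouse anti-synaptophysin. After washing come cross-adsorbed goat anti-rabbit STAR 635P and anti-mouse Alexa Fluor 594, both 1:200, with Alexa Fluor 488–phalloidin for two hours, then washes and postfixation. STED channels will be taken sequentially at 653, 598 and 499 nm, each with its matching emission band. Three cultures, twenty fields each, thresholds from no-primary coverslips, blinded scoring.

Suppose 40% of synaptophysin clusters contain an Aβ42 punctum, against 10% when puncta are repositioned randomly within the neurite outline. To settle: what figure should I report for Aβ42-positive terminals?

False overlap could arise if synaptophysin fluorescence entered the Aβ42 channel, or if a secondary bound the wrong primary. Either would have to create puncta in nearly a third of terminals to explain the excess. Alexa Fluor 594 is barely excited at 653 nm, acquisition is sequential with separate emission bands, and the secondaries are cross-adsorbed against primaries from different species. Weak excitation of STAR 635P at 598 nm is possible, but little of its emission falls in the Alexa Fluor 594 band. Neither route is likely to matter.

Chance overlap deserves a correction, since puncta in adjacent structures can project onto a terminal. If a fraction p is truly associated and the remainder score positive by chance 10% of the time, then 0.40 = p + 0.10(1 − p), giving p of about 33%. This is approximate, because randomization also moves the truly synaptic puncta, and a punctum that lies inside a terminal by chance is still inside it.

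The figure to report is 40% of synaptophysin-positive terminals with detectable Aβ42, alongside the 10% chance expectation, a fourfold enrichment. If a chance-corrected value is wanted, it is roughly one third.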